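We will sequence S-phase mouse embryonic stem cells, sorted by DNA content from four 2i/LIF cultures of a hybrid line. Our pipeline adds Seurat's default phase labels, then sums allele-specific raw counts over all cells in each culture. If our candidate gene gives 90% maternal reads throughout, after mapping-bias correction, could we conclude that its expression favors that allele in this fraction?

Review: The pipeline includes a classifier developed on other material, and these can consign unrecognised cases to a residual class. Here most cells may well be misnamed G1, probably because human tumor markers fit them poorly. Ordering them within S would call for markers derived against their own replication.

To distort a result, though, those names must select, group or adjust the data. Your sums include every cell and use raw counts, so shuffling the labels would leave the ratio identical. Proceed as written, and report that outcome as maternal allele bias in this line's S-phase fraction.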